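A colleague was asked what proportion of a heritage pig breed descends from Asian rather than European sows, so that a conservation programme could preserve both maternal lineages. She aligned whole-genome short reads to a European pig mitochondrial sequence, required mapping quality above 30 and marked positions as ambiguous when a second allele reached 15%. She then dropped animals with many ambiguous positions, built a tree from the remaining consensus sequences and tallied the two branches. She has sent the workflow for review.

The exclusion step could undercount Asian ancestry. Reads aligned to another deep lineage's reference can yield spurious mixed sites, even with ample depth and these filters, so sound Asian-lineage samples are the likeliest to be dropped. Restore every pig and use a coding-region tree to assign lineages. Remap each animal to a complete reference near the root of its own lineage, and only then filter and recalculate the proportions. The size of the effect in pigs needs checking, so also map each lineage to the other's reference and compare counts.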